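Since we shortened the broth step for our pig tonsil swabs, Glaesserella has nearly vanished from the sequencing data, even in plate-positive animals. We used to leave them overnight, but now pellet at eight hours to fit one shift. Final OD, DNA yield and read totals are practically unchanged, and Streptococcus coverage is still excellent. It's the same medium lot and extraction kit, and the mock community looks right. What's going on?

Eight hours is probably too short for Glaesserella, which recovers and grows slowly. Streptococci plateau early and dominate OD and DNA yield, so those look normal, and a mock added after culture can't reveal the loss.

- Go back to overnight by inoculating at the end of one shift and pelleting the next morning.
- To confirm, split six plate-positive samples and run Glaesserella qPCR at zero hours, eight hours and overnight. A late Ct drop shows it needs longer.
- If it never rises, check whether swabs now wait until morning for inoculation, because Glaesserella survives storage poorly.

If eight hours is essential, trial prewarmed broth with fresh NAD, serum and bacitracin, keeping a separate antibiotic-free broth for Streptococcus. Treat your existing eight-hour negatives as inconclusive.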